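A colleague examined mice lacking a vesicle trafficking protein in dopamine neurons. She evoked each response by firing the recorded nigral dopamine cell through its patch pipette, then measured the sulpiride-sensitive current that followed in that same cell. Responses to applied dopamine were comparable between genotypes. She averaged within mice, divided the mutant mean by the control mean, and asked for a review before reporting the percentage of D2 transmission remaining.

Dividing mutant by control amplitude is standard, but it overstates survival when an extracellular electrode also excites spared norepinephrine axons that activate D2 receptors. That situation calls for comparing both genotypes in UK14,304 and confirming reversal with idazoxan. Here, however, she fired only the patched dopamine neuron, so those axons were never recruited and the extra drugs are unnecessary. Her calculation stands. She should report 100 × mutant mean / control mean as planned, with a confidence interval obtained by resampling mice.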